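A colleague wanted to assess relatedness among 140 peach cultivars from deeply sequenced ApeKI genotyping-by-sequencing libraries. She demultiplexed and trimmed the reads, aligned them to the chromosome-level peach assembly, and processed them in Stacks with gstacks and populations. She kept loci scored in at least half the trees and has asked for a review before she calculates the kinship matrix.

Short tags from different individuals become comparable only once something establishes which belong to the same locus. Without a genome, that depends on clustering their sequences, and cstacks can silently lose many shared tags at this stage, particularly at high depth. The remedy there is to recluster pooled, sample-labelled consensus sequences using ustacks with `-m 1`, filter by presence, and collapse tags of at least 98% identity before alignment.

Her reads, however, were aligned to the peach assembly. Their coordinates define the loci, and cstacks never took part. She also made no tag reference in which two alleles could become separate entries. Deep sequencing therefore gives no reason to rebuild anything, and her workflow is appropriate.

She should carry on with the ordinary checks. These include confirming good mapping rates, excluding ambiguous alignments, requiring about eight reads per genotype, and removing trees with extensive missing data. Sites with extreme depth or heterozygosity deserve inspection as possible paralogs. She can then calculate kinship from the filtered SNPs as planned.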